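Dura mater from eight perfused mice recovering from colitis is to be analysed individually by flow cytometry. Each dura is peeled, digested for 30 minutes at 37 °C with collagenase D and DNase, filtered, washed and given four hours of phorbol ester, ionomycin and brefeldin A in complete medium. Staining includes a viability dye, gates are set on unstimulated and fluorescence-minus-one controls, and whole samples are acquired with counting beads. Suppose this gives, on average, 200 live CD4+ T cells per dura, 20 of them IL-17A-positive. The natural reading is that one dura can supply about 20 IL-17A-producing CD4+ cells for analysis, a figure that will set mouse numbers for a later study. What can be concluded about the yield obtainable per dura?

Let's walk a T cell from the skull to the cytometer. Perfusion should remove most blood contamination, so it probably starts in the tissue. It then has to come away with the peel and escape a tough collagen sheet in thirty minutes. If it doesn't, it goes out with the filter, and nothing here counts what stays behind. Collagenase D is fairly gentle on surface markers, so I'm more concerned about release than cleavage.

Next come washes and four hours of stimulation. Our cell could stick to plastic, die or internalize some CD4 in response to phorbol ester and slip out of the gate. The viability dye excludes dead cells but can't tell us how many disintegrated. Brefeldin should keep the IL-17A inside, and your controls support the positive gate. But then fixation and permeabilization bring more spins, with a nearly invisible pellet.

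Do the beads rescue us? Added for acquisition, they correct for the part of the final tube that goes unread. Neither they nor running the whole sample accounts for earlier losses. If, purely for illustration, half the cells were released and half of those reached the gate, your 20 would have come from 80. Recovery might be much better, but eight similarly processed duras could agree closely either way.

Looking back along that route, does our cell need to be out of the tissue when we stimulate it? We've just treated it with enzymes and pushed it through a filter, and then we ask it to withstand four hours of harsh activation. Yet the drugs should reach it perfectly well inside a thin sheet of dura, and we could release it afterwards.

I can't reason my way to whether that saves it. This part had to be found by testing it: viability tends to be markedly better when dura is stimulated whole and only then digested. The support is slender, with no firm size or established cause, so I wouldn't promise you any particular number.

Still, I'd read 20 as probably short of what one dura can give. Take a few matched mice and run half your way. For the others, put the peeled dura straight into the same stimulation medium for four hours, then digest, filter and stain. Spin down that medium and add its cells back, in case ours has crawled out. Compare live CD4+ and IL-17A-positive counts per dura using your beads, and work out your mouse numbers from the more productive order.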